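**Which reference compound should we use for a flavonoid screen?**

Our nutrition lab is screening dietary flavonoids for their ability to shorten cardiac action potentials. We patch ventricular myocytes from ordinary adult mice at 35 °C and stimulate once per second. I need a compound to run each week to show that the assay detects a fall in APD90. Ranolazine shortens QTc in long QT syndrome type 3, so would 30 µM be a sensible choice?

It could make a working assay look broken. Mouse repolarization uses a different mix of currents from ours, and 30 µM ranolazine increases APD90 in these cells despite suppressing late sodium current. With so little IKr present, it presumably acts on additional channels.

Try 10 µM eleclazine instead. This more selective blocker shortens APD90 even in normal mouse myocytes, apparently by removing basal late current. The evidence base is small, so qualify it first: record each cell before and after treatment, and check that the percentage shortening exceeds drift in time-matched vehicle.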